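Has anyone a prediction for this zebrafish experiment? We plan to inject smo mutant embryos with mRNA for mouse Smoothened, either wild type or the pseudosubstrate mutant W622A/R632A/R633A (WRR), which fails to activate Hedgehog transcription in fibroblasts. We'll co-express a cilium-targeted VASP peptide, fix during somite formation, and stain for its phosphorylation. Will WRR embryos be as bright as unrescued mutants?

You are forecasting a local biochemical signal from a gene expression phenotype. The two can come apart, because an inactive endpoint doesn't establish that each preceding step will read as inactive. If that happens in your embryos, WRR cilia will be dimmer than you expect, and you could mistake that for restored signalling.

In NIH/3T3 cells, WRR can suppress this reporter without inducing Gli1. The cause is unknown and other labs' results are mixed, so in fish it is only a possibility to test.

First confirm that wild type lowers the signal relative to unrescued mutants. Then compare WRR and A635S at matched ciliary Smoothened levels. A635S is designed to turn the pseudosubstrate into a substrate and weakens suppression in fibroblasts, making it your best candidate for a brighter control. Measure a Hedgehog target such as ptch2 in siblings, and score transcription and phosphorylation independently.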